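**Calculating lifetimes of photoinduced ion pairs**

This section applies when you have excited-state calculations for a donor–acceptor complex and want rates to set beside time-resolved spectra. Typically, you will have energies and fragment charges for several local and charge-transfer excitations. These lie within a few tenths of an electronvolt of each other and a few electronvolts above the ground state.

1. Build one fragment charge difference matrix over the ground state and all low-lying excitations. Pairwise treatment multiplies mixing errors by the gap, sometimes inflating recombination couplings 30- to 100-fold even for fairly pure states. Separation couplings generally shift threefold at most.
2. Diagonalize it to distinguish neutral (near 0) from charge-transfer (near ±2) blocks.
3. Transform the Hamiltonian accordingly and rediagonalize within blocks, leaving the couplings between them.
4. Add states until values stabilize, since higher states can contribute.
5. Compare with pairwise values and measured kinetics, because labs report mixed results.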